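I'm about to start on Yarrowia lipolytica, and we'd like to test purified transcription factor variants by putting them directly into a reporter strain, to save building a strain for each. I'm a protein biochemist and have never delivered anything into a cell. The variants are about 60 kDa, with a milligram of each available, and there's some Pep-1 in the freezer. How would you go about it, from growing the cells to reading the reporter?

I'd pilot this with wild-type protein in intact cells. The peptide reagent Xfect carries proteins larger than yours through some yeast walls, though Pep-1 and Yarrowia may behave differently. Make sure the protein has a nuclear localisation signal, and build one strain expressing it to prove the reporter responds.

Grow cells in YPD at 28°C to an OD600 of about 0.5. Wash half into 10 mM MES, pH 6.0, without added salt, and half into PBS. Buffer and growth phase both affect uptake, so try a mid-log culture too, and check that your protein tolerates each buffer.

As starting conditions, mix Pep-1 and protein at 10:1 and 20:1 molar ratios for 30 minutes. Add to about four million cells in 100 µL, at 0.5 to 2 µM protein. That uses only 3 to 12 µg per sample. After an hour at 28°C, wash with PBS and return to medium.

Read the reporter at 2, 4 and 6 hours, ideally by flow cytometry with a viability dye if it's fluorescent. RT-qPCR at one hour can catch a weak response. Include protein alone, peptide alone and a DNA-binding mutant, and check nuclear entry with labelled protein, since variants may load differently.

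If wild type gives nothing, try more protein or Xfect, then electroporation or Zymolyase spheroplasts kept in 1 M sorbitol. If those fail too, or you need to rank subtle differences, express the variants from one integration site, which may well be quicker overall.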